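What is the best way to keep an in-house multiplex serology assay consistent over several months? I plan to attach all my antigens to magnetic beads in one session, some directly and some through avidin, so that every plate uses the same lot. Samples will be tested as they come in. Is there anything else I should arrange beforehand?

Most people would refrigerate the lot and normalize each plate by one control factor. However, less stable antigens, especially biotinylated ones, can gain or lose signal over weeks, which defeats a shared correction. Coupled beads generally survive one freeze-thaw in their usual buffer, so split each region into single-use tubes right after blocking and store them dark at −80°C. Thaw one set per run and discard leftovers. The six-month frozen limit is informal, so check frozen against refrigerated beads after a day, then follow each antigen with control serum on every plate.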